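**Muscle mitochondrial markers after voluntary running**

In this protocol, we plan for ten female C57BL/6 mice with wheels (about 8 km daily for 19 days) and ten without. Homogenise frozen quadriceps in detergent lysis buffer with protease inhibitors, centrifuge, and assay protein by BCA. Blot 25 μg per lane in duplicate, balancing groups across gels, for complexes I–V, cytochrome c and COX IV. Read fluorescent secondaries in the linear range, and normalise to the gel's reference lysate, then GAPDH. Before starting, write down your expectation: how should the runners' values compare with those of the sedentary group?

I'll start with whether the stimulus is sufficient. About 8 km a day is substantial activity, and repeated contraction promotes mitochondrial biogenesis through calcium, AMPK and PGC-1α signalling. Nineteen days is long enough for respiratory proteins to accumulate. Whole quadriceps does include many fast glycolytic fibres that wheel running recruits only lightly, so homogenising it will dilute the response. Enough of the muscle is working, though, that I would expect this to reduce the difference without erasing it.

My next thought is the denominator. GAPDH is a glycolytic enzyme, and a shift towards oxidative metabolism could lower it, inflating every ratio. How far would it need to move? Creating an apparent 30% increase from nothing requires a fall of about 23%, while hiding a real 30% increase requires a 30% rise. GAPDH is very abundant in this muscle, which will remain predominantly fast after less than three weeks of running. My rough expectation is a change of no more than about 10%, which could alter the size of the effect but is unlikely to determine its direction. Since equal protein is loaded, the GAPDH signal relative to the reference lysate will also show whether there is an appreciable group shift.

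I would write down that the runners should have higher normalised values than the sedentary mice for most markers, by roughly 20–50%. Cytochrome c and COX IV should rise along with the subunits of complexes I–V, although the increases will be uneven and some of the smaller ones may not be resolved. I would read that pattern as a real, moderate training-induced increase in mitochondrial protein abundance.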